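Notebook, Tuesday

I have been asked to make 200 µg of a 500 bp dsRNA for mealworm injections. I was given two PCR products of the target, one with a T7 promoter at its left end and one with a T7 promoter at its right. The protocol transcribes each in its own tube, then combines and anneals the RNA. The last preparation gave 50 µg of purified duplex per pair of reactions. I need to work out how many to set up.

Do I need a different template? I would consider outward-facing promoters with duplicate targets if two promoters faced each other on one DNA molecule, since that depresses in vitro yield, probably through polymerase collisions. But each of my templates has just one promoter and gets its own tube. No polymerase can meet another head-on, so I will follow the protocol.

Four pairs should reach 200 µg, and I will run five for margin. I will anneal equimolar strands, remove DNA and unpaired RNA, purify, and check the absorbance and native gel.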